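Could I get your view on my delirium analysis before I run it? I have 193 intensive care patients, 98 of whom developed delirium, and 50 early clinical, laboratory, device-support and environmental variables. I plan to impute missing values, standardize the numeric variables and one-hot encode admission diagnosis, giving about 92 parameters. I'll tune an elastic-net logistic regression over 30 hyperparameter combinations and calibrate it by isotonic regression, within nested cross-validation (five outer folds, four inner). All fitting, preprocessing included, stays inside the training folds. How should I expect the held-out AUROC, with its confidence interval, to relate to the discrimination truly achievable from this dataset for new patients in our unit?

With 92 parameters and 193 patients, my first thought is overfitting. The model may well fit some noise, but that would inflate the estimate only if the test patients influenced the fitting. Your imputation, scaling, tuning and calibration all stay inside the training folds, so any overfitting will simply show up as poorer held-out performance.

Each outer model learns from about 154 patients, so it should be slightly weaker than a final model trained on all 193. Isotonic regression can also create tied predictions, which may cost a little AUROC. Both effects are modest and push downward.

Sampling noise matters more. With 98 cases and 95 non-cases, an AUROC near 0.75 would have a 95% interval of roughly ±0.07. I'd treat that as approximate, since the folds share training data.

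So run it as planned. The held-out AUROC should be an honest, perhaps slightly conservative, estimate of what this approach can achieve in similar new patients in your unit, and the true value will probably lie within the interval.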